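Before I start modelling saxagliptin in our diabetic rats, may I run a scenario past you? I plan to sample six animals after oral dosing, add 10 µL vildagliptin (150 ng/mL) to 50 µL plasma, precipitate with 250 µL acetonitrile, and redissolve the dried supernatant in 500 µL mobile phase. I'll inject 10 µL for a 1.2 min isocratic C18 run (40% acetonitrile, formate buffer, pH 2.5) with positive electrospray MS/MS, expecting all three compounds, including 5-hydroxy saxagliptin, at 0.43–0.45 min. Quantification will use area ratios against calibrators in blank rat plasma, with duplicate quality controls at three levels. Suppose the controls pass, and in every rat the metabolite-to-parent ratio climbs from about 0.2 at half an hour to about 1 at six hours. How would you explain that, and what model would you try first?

Following both compounds from plasma to detector, I need something that changes their ratio fivefold with sampling time. Constant losses in precipitation or drying cannot do that, and the calibrators share them.

Everything elutes together near the solvent front, so I wonder about ion suppression that differs between diabetic and blank plasma. But parent and metabolite meet the same interferents at the same moment, and the internal standard cancels from their ratio. A fivefold differential drift in every rat seems unlikely.

Could one compound be read as another? Their precursors, at about m/z 316, 332 and 304 for vildagliptin, are well separated, and water loss from the metabolite gives 314. A conjugate could fragment back to an analyte in the source, but it would need to be abundant and fragile, and nothing here suggests that.

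I would therefore read the rise as real kinetics: the metabolite keeps forming as the parent falls, and probably disappears more slowly. It needn't imply induction or saturation. I would first fit first-order absorption and a one-compartment parent feeding a one-compartment metabolite, with linear formation and elimination. I would add first-pass formation or a peripheral compartment only if the residuals require it. Oral data alone cannot separate bioavailability, fraction converted and volumes, so I would report apparent parameters or fix some from intravenous data.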